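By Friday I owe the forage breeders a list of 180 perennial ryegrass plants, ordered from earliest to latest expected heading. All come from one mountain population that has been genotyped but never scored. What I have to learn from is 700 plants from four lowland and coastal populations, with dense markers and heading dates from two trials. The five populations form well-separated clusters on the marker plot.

Those clusters make me want to correct for structure, but I am predicting into a population with no records. A fixed population term would throw away contrasts that may reveal what the mountain alleles do, and it usually weakens the ranking. Fixed principal components often change little, yet can fail badly along an axis where the training plants barely vary.

So I'll take out trial and block effects while keeping population differences, compute the relationship matrix G for all 880 plants, and run genomic BLUP as y = μ + u + e, with Var(u) = Gσ². Predicted u gives my list.

Could my material be an exception? Others report mixed outcomes, so I should find out. Random splits won't tell me, because each test plant would have its own population in training. Instead I'll train on three populations and measure the correlation within the fourth, rotating through them for each specification. Structure terms get in only if they help consistently, and I'll look at their worst loss.

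I'll also warn the breeders if few mountain-to-training relationships remain once the leading components are removed from G.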